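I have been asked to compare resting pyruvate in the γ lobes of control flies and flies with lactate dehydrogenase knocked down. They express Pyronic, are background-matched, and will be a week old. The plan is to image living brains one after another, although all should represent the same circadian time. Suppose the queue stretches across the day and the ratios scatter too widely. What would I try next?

The queue exists because I assume that stopping the biology destroys the reading. Yet harsh processing often spares a signal that is physically held in place. In splicing experiments, a protein complex locked around RNA survives a detergent that strips off looser partners.

My harsh step would be fixation. Free pyruvate would escape, but the sensor might stay caught in its earlier conformation. That explanation is unproven, but by refusing to fix I would give up synchronised collection unnecessarily.

Pyronic and Laconic do report relative resting differences in fixed mushroom bodies. I would dissect both groups in PBS at one circadian time, with short, equal delays, and fix for 35 minutes in ice-cold 4% paraformaldehyde. After identical mounting, I would expect lower Pyronic YFP/CFP in knockdown γ lobes, meaning more pyruvate. Separate Laconic flies should show a higher ratio, meaning less lactate, and those opposite shifts would argue against a shared fixation artifact.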